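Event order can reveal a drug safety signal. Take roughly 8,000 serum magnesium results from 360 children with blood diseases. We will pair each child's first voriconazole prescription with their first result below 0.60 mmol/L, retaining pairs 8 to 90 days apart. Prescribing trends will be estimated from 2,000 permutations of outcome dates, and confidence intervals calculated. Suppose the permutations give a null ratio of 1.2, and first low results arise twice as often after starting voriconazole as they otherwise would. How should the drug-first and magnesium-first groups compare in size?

The drug-first group should be about 2.4 times the size of the magnesium-first group, so roughly 71% of retained pairs will be drug-first and 29% magnesium-first.

Two factors multiply to give this result. The null ratio of 1.2 means that calendar patterns alone would produce 12 drug-first children for every 10 magnesium-first children. Doubling the rate of first low results after voriconazole turns those 12 into about 24, while leaving the 10 unchanged. Dividing the crude ratio of 2.4 by the null ratio then gives an adjusted sequence ratio of about 2.0.

One might wonder whether this depends on choosing 0.60 mmol/L, since another cutoff would select different children and move some first-event dates. However, the same threshold is fixed in advance and applied on both sides of the prescription, and the doubling we have assumed refers to results below that very threshold. A stricter or looser cutoff would define a different outcome, with its own case count and possibly its own effect size, but it would not alter the expectation for this one.

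The observed counts will scatter around that expectation. Precision depends on the number of children whose two first events fall 8 to 90 days apart, because each child contributes at most one pair, however many of the 8,000 results are theirs. If 85 children qualified, for example, we would expect about 60 drug-first and 25 magnesium-first. That gives a crude ratio of 2.4 and an adjusted ratio of 2.0, with a rough 95% confidence interval of 1.3 to 3.2.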